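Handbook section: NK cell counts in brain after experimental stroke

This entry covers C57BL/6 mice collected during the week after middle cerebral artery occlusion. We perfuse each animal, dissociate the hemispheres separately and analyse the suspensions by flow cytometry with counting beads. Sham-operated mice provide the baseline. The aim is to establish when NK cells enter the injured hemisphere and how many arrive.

1. Supplement viability, CD45, CD3 and NK1.1 with CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a. Microglia and macrophages can be NK1.1-positive in SOD1-G93A spinal cord, apparently through real expression, so blocking Fc receptors cannot guarantee a lymphoid gate. That evidence is mixed and concerns one model, so test it in stroke.
2. Set apart CX3CR1+ microglia and macrophages first, then any remaining CD45-high F4/80+ cells. High CD45 alone lets myeloid cells through.
3. Retain CD11b+ lymphocytes, because they include mature NK cells.
4. Record nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells as NK cells. Check CD49a, because type 1 innate lymphoid cells share several of these markers.
5. Multiply each compartment's size by its NK1.1+ fraction, judged against its own background, and subtract the sham value. This shows which lineage supplies any increase.
6. If myeloid cells stain, sort them and measure Klrb1c, since the transcript supports their making NK1.1 themselves.
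7. Verify any NK influx in NKp46-stained sections with a spleen control. A true influx should be visible independently of NK1.1.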